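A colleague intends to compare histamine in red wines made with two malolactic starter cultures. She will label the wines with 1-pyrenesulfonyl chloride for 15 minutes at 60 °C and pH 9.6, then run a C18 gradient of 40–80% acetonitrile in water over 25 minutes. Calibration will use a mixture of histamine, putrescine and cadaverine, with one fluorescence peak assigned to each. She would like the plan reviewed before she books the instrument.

The peak assignment needs changing. One peak each is right for putrescine and cadaverine, but this procedure turns histamine into three peaks spread over roughly eight minutes. All three are doubly labelled, with the same mass and matching fluorescence spectra. With only a mixed standard, she could easily write two off as by-products or include one in the cadaverine area.

Her first injections should be the individual amines, including two levels of histamine, and a reagent blank. She should watch the entire run at 350 nm excitation and 486 nm emission, bearing in mind that pure histamine's peaks together give only around a sixth of putrescine's signal. Anything that tracks the histamine level and is absent from the blank originates in the standard. She can then rule out contaminants and incomplete labelling by looking for [M+H]+ at m/z 640–641.

Next she can return to the mixture and inspect cadaverine. The last histamine peak comes only about half a minute behind it, so she should aim for a resolution of 1.5 or better, adjusting the gradient if needed.

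For quantification, she should begin with the total of the three areas, in calibrants and wines alike. That total gives a straight calibration line. Whether it is any better than one peak remains an open question, and it could mislead if the three forms differ in response and their balance shifts. She should verify linearity, look for about 4% RSD on repeat injections, and compare each peak's fraction of the total in standards and spiked wine.

Those spikes will also show whether wine changes the calibration slope. Fish extracts do, which is why they need standard addition, and she should adopt it if her wines behave similarly.

I recommend going ahead once the individual standards and the cadaverine check are in the schedule, with summed histamine area as the working measure.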